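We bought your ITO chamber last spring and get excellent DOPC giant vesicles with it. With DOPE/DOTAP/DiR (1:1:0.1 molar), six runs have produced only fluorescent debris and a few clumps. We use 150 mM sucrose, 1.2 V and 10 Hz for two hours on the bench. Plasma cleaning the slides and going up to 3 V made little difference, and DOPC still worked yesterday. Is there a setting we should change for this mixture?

Yes, the temperature. Hold the chamber at about 3 °C and swell for three hours. Your DOPC control clears the chamber, but nearly 5 mol% DiR pushes DOPE/DOTAP toward nonlamellar structures from about room temperature upward. These probably tie the bilayers together, whereas cold keeps them separable.

DOTAP's charge can also hinder electroformation, so keep plasma cleaning and step up from 1.2 V in cold runs, watching size and yield. Settle the vesicles in osmotically matched glucose for 30 minutes on avidin-coated glass. They can be imaged at room temperature.

If nothing settles, check the actual chamber temperature. Then compare 1:1:0.002 (0.1 mol% DiR) with your original ratio using DOPC in place of DOPE. Lowering DiR can reduce fusion activity. If only the swap works, add DOPE back gradually. If both fail, try fresh stocks, half as much lipid and 10 to 20 mol% DOTAP. For the exact composition, cold swelling on dried PVA is an uncertain fallback.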